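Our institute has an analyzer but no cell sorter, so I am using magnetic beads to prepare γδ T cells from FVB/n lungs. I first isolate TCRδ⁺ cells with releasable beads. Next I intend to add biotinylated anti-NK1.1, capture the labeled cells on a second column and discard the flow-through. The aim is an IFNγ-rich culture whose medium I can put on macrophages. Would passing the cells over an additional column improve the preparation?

Another column would probably just purify the wrong cells. NK1.1 favors IFNγ-biased γδ cells in C57BL/6J, but in FVB/n it favors the CD27⁻, IL-17-biased population, especially the Vγ6⁺ cells that are so plentiful in lung. Many of the cells you want would leave in the flow-through.

Use biotinylated anti-CD27 for the second capture instead.

1. Pool lungs, since each provides only a few thousand γδ cells and a minority carry CD27.
2. Isolate TCRδ⁺ cells and remove the first beads completely.
3. Capture CD27⁺ cells, saving the unbound fraction for comparison.
4. On your analyzer, check γδ purity and look for CD3-bright, PD-1-high cells, which suggest Vγ6⁺ carryover.
5. Treat a little of each fraction with PMA, ionomycin and brefeldin A for three hours, then stain for IFNγ and IL-17A.

Do that last check before making conditioned medium, because CD27 selection is only an enrichment and the strain pattern rests on limited data. Skip any subsequent NK1.1 column, which would sacrifice scarce cells for no established gain.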